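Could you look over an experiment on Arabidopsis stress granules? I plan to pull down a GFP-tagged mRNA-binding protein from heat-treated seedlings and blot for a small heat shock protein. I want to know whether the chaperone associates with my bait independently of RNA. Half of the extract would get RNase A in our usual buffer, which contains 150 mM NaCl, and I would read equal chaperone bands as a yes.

Equal bands in that buffer would leave your question open, so add digests at high salt. In human cells, overexpressed CERKL holds on to three partners, including a chaperone, through an ordinary RNase treatment, possibly because the RNA is tucked inside a dense particle. Their binding falls when the digest contains 450–600 mM NaCl, although that much salt without enzyme leaves them attached. Plant granules need not follow suit, but your design would miss it if they did.

Make one seedling extract and set up three pairs of tubes, at 150, 450 and 600 mM NaCl. Once the salt is adjusted, add RNase A at 100 µg/mL to one member of each pair and buffer to its twin. Incubate them together, perform the GFP pull-downs, and express the chaperone signal relative to recovered bait.

Should RNase work at 150 mM, you already have RNA dependence. Should salt remove the chaperone unaided, try something in between, such as 300 mM. If only the high-salt digests lose it, describe the association as RNA-dependent at high salt.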